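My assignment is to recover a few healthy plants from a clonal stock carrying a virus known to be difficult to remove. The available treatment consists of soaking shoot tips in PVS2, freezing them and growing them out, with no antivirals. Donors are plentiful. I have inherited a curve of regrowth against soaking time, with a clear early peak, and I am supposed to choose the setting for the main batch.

Picking the peak would probably hand me many vigorous, infected plants, because the protection that saves the meristem may also save its infected neighbors. I want the far end of the curve, where exposure is so prolonged that about 3–5% of frozen tips form organized shoots. Poor regrowth on the short side is no substitute. Nor should I expect clearance from going slightly past the peak or from soaking without freezing.

For potato, I would bracket 135 minutes at 22°C with 120 and 150, freeze every group, and take whichever leaves a few percent regrowing. The decline is steep, and counting mere survivors would hide it.

Batch size comes from clean yield, y, the fraction regrowing times the fraction clean. I need ln(0.05)/ln(1−y) tips for 95% odds of at least one plant, which means 150 to 300 if y is 1–2%. I will err high.

The evidence is sparse and comes from potato, so I will verify every regenerant by RT-qPCR at three months and recheck negatives following three months of greenhouse growth.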